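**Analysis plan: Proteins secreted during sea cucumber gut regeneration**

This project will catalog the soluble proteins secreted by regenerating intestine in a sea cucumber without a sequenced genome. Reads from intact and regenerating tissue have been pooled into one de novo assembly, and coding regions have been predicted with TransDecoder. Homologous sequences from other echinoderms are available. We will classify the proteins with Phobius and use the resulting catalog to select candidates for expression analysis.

**Rationale.** Start positions will be reviewed before any protein is excluded. A TransDecoder ORF can extend upstream of the true initiation codon, whether it is labeled complete or 5′-partial. Such an extension moves the signal peptide away from the N-terminus, and Phobius may then assign it as a transmembrane helix. A single round of prediction would therefore omit some secreted proteins.

**Procedure.**

1. All ORFs, regardless of completeness, will receive an initial Phobius prediction.
2. Proteins without a signal peptide will be reexamined if a helix begins within approximately 70 residues of the N-terminus.
3. Each will be shortened to begin at the methionine nearest the helix on its upstream side, leaving the hydrophobic core intact. Both start coordinates will be recorded. Proteins with no such methionine will be reported as unresolved.
4. Shortened proteins will receive a second Phobius prediction. A revised start will stand only if a signal peptide is now predicted.
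5. Rescued proteins will be combined with initial positives. Only then will proteins retaining helices be excluded.

**Validation.** The approach has no established recovery or false-positive rate, and our window is a working assumption. We will plot the proportion rescued by original helix position and enlarge the window if rescues remain frequent at its boundary.

Truncation can make an authentic anchor resemble a signal peptide, a particular concern because our input is not preselected by homology. We will therefore check that echinoderm homologs begin near each revised start and do not conserve the excised region. A second predictor will be used to confirm cleavage sites. Should proteomic data become available, peptides mapping to an excised region will weigh against that revision.

**Reporting.** Rescues will be marked in every table. The share missed by one pass will be estimated as R / (R + P), where R counts rescues and P counts initial positives. The catalog will not cover proteins whose signal peptides are absent from the assembly or whose secretion requires none.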